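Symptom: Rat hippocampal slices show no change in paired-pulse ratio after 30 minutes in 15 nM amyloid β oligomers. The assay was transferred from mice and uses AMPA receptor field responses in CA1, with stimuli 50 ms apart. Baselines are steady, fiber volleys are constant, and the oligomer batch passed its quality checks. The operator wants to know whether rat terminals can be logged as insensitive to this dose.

Interpretation: A flat ratio does not exclude altered release, which can rise at low oligomer doses and fall at higher ones. If oligomers desensitize AMPA receptors at rest, the first pulse may cause less additional desensitization. That would lift the ratio just as increased release lowers it. This explanation is unreplicated, and labs disagree on whether desensitization normally lowers the ratio, so test it in your rat tissue.

Main check: Compare FM1-43 unloading in oligomer and vehicle slices under identical stimulation. Faster unloading indicates more release, independently of postsynaptic receptors.

Supporting check: Give both groups 100 µM cyclothiazide to block desensitization, matching solvent and exposure. Wait at least 10 minutes and watch for population spikes. Record pairs at 25 and 50 ms before and 30 minutes after oligomers or vehicle. Divide mean second slope by mean first slope. Relative to vehicle, a falling ratio with a growing first response supports increased release. Cyclothiazide can itself alter release, so include time-matched slices without it.

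If the checks conflict, favor imaging.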